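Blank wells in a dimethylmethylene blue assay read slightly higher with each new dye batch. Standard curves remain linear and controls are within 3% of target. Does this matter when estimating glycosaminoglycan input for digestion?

No. With linear curves and controls within 3% of target, your estimates are good enough for setting up digestions. A small rise in the blank affects standards and samples alike and is removed by blank subtraction. Chondroitinase is also normally added in excess, so an error of a few percent in substrate will not change the outcome.

Dimethylmethylene blue has appreciable absorbance of its own at 525 nm, so small differences in dye content, dissolution or filtration show up in the blank. Keep running a fresh curve on each plate, using the same dye batch throughout and making the blanks and standards in your sample buffer. Read promptly and at a consistent time after adding the dye, because the complex precipitates on standing.

Since the change has been in one direction, note the blank and slope for each batch. I would only investigate if the slope fell noticeably, the lowest standard became hard to distinguish from the blank, or the controls left their usual limits. In that case, make fresh reagent and check its pH. For now, use the values you have and go ahead with the digestions.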